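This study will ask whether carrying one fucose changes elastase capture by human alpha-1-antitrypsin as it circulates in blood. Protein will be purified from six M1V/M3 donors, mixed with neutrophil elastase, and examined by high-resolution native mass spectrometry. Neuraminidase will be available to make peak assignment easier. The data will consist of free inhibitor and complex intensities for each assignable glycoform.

A fucose can stay on the protein while its effect on binding disappears. Monofucosylated M1V yields relatively more elastase complex than non-fucosylated M1V, but after neuraminidase treatment the two look alike. Digested samples alone would miss the difference, so untreated protein will supply the primary result.

Each preparation will provide an untreated aliquot, a digest and an enzyme-free incubation. The digest will receive 1 unit of neuraminidase per 50 μg of protein in 100 mM sodium citrate, pH 5.5, overnight at 37°C. The enzyme-free aliquot will share those conditions. All three will be exchanged into 200 mM ammonium acetate and given an identical substoichiometric amount of elastase.

We will match peaks separated by a single fucose (146 Da), checking that two fucoses (292 Da) are not mistaken for one sialic acid (291 Da). The variants, 14 Da apart, will be analyzed individually, as M3 has no detectable fucose effect. For every pair we will calculate:

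F = (complex/free intensity, monofucosylated) ÷ (complex/free intensity, non-fucosylated).

Values above one indicate relatively more complex with fucose and will not be presented as binding constants. Independent repeats will establish scatter.

Why digestion removes the effect is unsettled. Core fucose at Asn271 may change how the glycan's sialylated tips touch the reactive center loop, but this has not been directly tested. Overall charge loss or the acidic incubation could instead alter capture or signal response. A shift in the enzyme-free aliquot would implicate the incubation and prompt gentler conditions. A shift only with enzyme would not separate lost contact from lost charge. None of these explanations changes the need to measure before and after digestion.

Where untreated peaks cannot be resolved, claims will cover digested material only. Digests may stand in for a given variant and pair if all three aliquots agree, with scatter below the smallest effect of interest. In all other cases, we will judge native binding from untreated protein.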